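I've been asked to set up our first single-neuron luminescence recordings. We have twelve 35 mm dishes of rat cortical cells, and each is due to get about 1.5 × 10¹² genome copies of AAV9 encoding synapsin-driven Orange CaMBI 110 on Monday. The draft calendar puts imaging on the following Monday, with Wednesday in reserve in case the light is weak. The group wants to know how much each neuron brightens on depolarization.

Those dates are days 7 and 9, and both err late. At high expression this sensor forms puncta. The affected cells go on fluorescing, but give little bioluminescence and stop reporting stimulation, so a week's wait could cost me much of the culture.

I'll move imaging to Friday, which is day 4. Even Saturday could bring extensive aggregation. For a reserve, I'll hold back four dishes and transduce them on Thursday, making the existing Monday booking their day 4.

The evidence for that exact day is thin, so from day 3 I'll look at each batch daily under high-magnification fluorescence and log the punctate fraction. I'll go ahead when the signal is diffuse and a sister dish gives measurable luminescence that climbs with potassium. If the light is weak, I must look before postponing. Faint, evenly filled cells can have another day. Spotted ones mean starting again and imaging sooner, or trying less virus.

To get more photons, I'll use 100 µM furimazine, a high-aperture 40× objective, no emission filter, 2×2 binning and 2-second exposures. After collecting a baseline, I'll bring potassium to about 30 mM.

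Before opening any traces, I'll exclude punctate cells from their fluorescence images and note the fraction for the report. This applies on Friday too, since leaving them in would understate the response.

The baseline will sink as substrate is consumed. For these short runs I'll fit unstimulated frames to B(t) = (B₀ − P)exp(−kt) + P, with starting level B₀, plateau P and decay constant k. Each neuron's response is L(t)/B(t) − 1, where L is background-subtracted luminescence.

Diffuse cells should brighten, while a calcium-insensitive luciferase control should hardly move. I expect modest changes, as the sensor's whole range may be only around threefold. If the schedule proves too tight, I'll suggest BRIC with diphenylterazine, which appears less prone to puncta.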